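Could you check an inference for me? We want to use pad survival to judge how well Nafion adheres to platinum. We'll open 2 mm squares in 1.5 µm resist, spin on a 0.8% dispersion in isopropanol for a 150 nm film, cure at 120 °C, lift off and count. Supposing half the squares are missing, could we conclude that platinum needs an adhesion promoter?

Not from that alone. Your count relies on a step dividing a coating that arrives mostly as solvent. A low step stays submerged until late in drying, which probably encourages one continuous sheet.

Your dispersion is about 0.3% solids by volume, so 150 nm corresponds to roughly 50 µm of liquid over a 1.5 µm wall. Squares could be dragged off by the surrounding sheet, and you would underrate their adhesion.

Start Nafion liftoff with 15–20 µm resist, such as AZ 4620, about a hundred times the dry film. Deep wells help isolate each pad as it dries, although this rests on limited experience and thin resist isn't proven to fail. Confirm on a coupon that the baked resist strips and that no Nafion bridges the walls, and only then count losses against adhesion.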